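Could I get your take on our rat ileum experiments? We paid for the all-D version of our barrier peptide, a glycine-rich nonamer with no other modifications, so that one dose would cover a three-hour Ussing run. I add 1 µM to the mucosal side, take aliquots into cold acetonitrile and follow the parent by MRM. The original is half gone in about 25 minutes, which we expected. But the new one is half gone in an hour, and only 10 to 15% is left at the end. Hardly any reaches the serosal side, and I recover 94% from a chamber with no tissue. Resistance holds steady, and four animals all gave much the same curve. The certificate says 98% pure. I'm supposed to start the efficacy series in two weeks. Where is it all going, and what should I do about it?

My best bet is that it is still being digested. Glycine has no D form, so glycine stretches in your all-D peptide are the same as in the original, and the ends are still free. If either end is glycine, brush-border peptidases may still trim it despite the neighbouring D-residues, so the half-life may only about double, as yours has. This doesn't hold for every peptide or tissue, so check your sequence and confirm it with step 1.

Tissue uptake or mucus binding comes second. Your blank and serosal results argue against chamber adsorption and transport, and 98% purity says nothing about enzyme resistance.

I would use the two weeks like this:

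1. Look for fragments now. Parent-only MRM misses them, so rerun leftover aliquots in full scan, looking for losses of one to three residues from either or both ends (57 Da per glycine). The main fragment may differ from the original's. Start near fully aqueous or use HILIC, because they will be polar. Fragments rising as the parent falls confirm and locate the cleavage.

2. Run one inhibitor experiment. Compare peptide alone with peptide plus 10 µM amastatin or 100 µM bestatin. Protection implicates aminopeptidases. Try 1 mM phenanthroline for other metallopeptidases, but only on spare tissue, since chelators can damage the barrier.

3. Extract the mucus and tissue from that run. If the missing parent is there, it is binding or uptake, and rinsing off loose mucus and replenishing peptide should help.

4. Plan the efficacy series around top-ups. With a one-hour half-life, adding 30% of the starting dose every 30 minutes should hold about 0.7 to 1 µM. Verify that by MRM and match the vehicle additions. An effective inhibitor could allow single dosing, but needs its own control chambers.

5. Reorder only once you know the cleavage site. Acetylation protects the N-terminus, amidation helps at the C-terminus, and sarcosine or Aib can protect an internal site. I wouldn't delay the series for this.

Before committing animals, confirm that the all-D version is active, since mirror images often lose target binding. Include the original as a comparator, topped up by about a third every 15 minutes. That is also your fallback. If activity fades despite top-ups, test the main fragment together with the parent, since accumulating fragments might interfere.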